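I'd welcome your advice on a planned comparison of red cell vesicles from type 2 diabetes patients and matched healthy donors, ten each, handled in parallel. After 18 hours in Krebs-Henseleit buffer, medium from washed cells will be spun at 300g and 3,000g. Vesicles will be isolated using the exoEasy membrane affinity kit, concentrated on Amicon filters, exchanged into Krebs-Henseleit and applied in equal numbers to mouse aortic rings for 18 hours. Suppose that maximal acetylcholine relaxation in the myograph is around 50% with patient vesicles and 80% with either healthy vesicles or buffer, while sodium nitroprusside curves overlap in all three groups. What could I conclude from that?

Let's follow a red cell first. We wash away its plasma and leave it for 18 hours in buffer containing glucose and calcium. It keeps glycolysing, experiences some stress and sheds vesicles. Could a fragile diabetic cell also leak enough haemoglobin to scavenge nitric oxide? Some leakage is likely, but affinity washing removes most free protein, and the ring is then moved into fresh myograph buffer. Substantial lingering extracellular haemoglobin should also shift the nitroprusside curve, which we don't see.

Next, our vesicle binds a membrane, meets salty elution buffer and is concentrated. Residual eluent could harm endothelium, but we exchange it away, and healthy vesicles make the same journey yet match buffer alone. Carryover would have to be consistently greater in patient preparations to explain a 30-point gap, which is unlikely with parallel handling.

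Finally, our endothelial cell spends 18 hours without blood flow. Is it still fit to respond? With controls relaxing by 80%, it clearly is. The muscle beneath also responds normally to supplied nitric oxide, placing the defect on the endothelial side.

We can conclude that, at equal particle numbers, vesicle preparations from patients' red cells impair endothelium-dependent relaxation in mouse aorta, while healthy preparations do not, and smooth muscle sensitivity to nitric oxide is preserved. Reduced nitric oxide availability is the likeliest explanation. This applies to vesicles shed in vitro, leaving the responsible cargo and their importance in the circulation for further experiments.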